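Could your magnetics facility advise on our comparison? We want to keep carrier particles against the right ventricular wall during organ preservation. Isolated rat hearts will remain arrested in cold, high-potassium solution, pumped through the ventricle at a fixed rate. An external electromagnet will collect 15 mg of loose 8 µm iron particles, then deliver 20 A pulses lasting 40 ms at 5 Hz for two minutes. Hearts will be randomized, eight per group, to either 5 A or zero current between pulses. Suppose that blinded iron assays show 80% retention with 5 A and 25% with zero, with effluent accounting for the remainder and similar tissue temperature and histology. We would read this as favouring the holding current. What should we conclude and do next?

Your retention figure is the iron left in a heart after two minutes, so particles must be collected, resist the flow through about 600 pulse cycles and then be recovered by the assay. The question is whether any of those steps could favour 5 A without better magnetic holding.

The assay also sees native iron, but a rat heart contains only something like a tenth of a milligram, whereas your groups retain 12 mg and 3.75 mg. Blinding and recovery of the remainder in the effluent make measurement bias or unnoticed loss equally unconvincing.

Particles could stay because they lodge among trabeculae. That may explain some of the 25%, but randomized hearts with the same collection step should offer similar traps. If the holding field encourages clumping or lodging at the wall, that is still retention caused by the current. Total iron does not map position, although the field gradient should draw loose particles to the wall nearest the magnet, which is where you want them.

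Could the current instead change the washout force? In a beating heart, tugging on the wall might provoke contractions and alter ejection. Yours are arrested in cold potassium solution with a fixed pump rate, so that route is closed. Coil heating is another candidate, but 5 A during the gaps adds only a quarter to the resistive heating from the pulses, and tissue temperature and histology are similar.

What remains is straightforward physics. With zero current, the particles spend 160 ms of every 200 ms in flow with little magnetic attraction, since soft iron keeps little magnetization. A holding current maintains a pull through those gaps. It also raises the average field, but that is part of the setting you are choosing and does not confound the comparison.

I would conclude with good confidence that 5 A between pulses improves retention under these conditions, with no sign of added injury over the two minutes tested. The comparison needs no further control, so adopt the holding current and proceed to your preservation work.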